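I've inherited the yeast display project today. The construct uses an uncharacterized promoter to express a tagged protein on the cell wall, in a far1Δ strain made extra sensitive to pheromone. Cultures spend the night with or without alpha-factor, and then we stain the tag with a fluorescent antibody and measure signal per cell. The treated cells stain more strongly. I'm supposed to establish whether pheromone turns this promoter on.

I need to know how much any promoter would gain here. Pheromone can roughly triple displayed protein per cell, much as it boosts GFP, even without Far1. A titration or STE12 deletion won't settle it, because that general gain depends on dose and Ste12 too. I'll display the same protein from the PGK1 and TDH3 promoters, subtract treatment-matched background, and divide staining by linear side scatter before calculating fold changes. If those controls flatten to about one while my construct still rises, I'll check its mRNA to confirm induction.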